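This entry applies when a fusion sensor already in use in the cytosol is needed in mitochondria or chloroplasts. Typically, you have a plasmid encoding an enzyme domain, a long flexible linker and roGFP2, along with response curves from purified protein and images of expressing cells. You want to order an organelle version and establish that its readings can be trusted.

A linker that supports sensing and cytosolic expression can still prevent organelle accumulation, so adding a targeting peptide alone may fail.

1. Shorten the linker first. For the NADPH sensor NTRC–roGFP2, use 30 Gly/Ser/Ala residues instead of 45, which allows targeting and preserves sensing. Stronger presequences and new compositions are untested.

2. Order the original length too, with the same targeting peptide. For other sensors, compare two or three lengths, because the evidence covers one sensor and excessive shortening could hinder domain contact.

3. Image against an organelle marker. Diffuse fluorescence suggests failed targeting, while absent fluorescence may also mean poor expression or degradation. Use protease protection for proof of import.

4. Test purified protein with analyte, using the dimer for NTRC, and perturb supply in cells. Include an inactive control with the same linker, because roGFP2 responds to dithiothreitol and peroxide regardless of enzyme activity.

5. Calibrate the 405/488 nm ratio by full reduction and oxidation within the organelle. Include time-matched untreated cells, since mitochondrial signals can drift in nutrient-poor buffer.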